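# Working with a translocated X balancer

A Drosophila X balancer can be a hidden X;4 translocation, with its tip on an unmarked fourth chromosome. Crosses that treat it as one chromosome then yield no balancer males homozygous for a marked fourth.

This occurs in FM7-A, Tb¹ (BDSC 36489), although it isn't established that every laboratory's stock is affected. The large piece, Ts(1), carries Bar and Tubby. The other, Ts(4), is a fourth chromosome carrying the X tip and rDNA. Balancer males without Ts(4) die because they lack essential X-tip genes. Heterozygous balancer females can survive without it, though possibly less well.

Whenever a translocation's pieces separate, markers on one do not track the other. Flies with normal X chromosomes are viable and fertile with Ts(4), so it can persist unnoticed after outcrossing, and its rDNA masks bobbed alleles.

## Procedure

1. Treat this balancer and its derivatives as translocated. Avoid them for bobbed experiments and X or fourth-chromosome nondisjunction assays.
2. If switching would be costly, check first. Cross balancer females to ci gvl ey sv males, backcross balancer daughters to such males, and score about 50 balancer sons, ideally alongside another balancer. If these never show the recessive markers but some balancer sisters do, assume the translocation. If roughly half those sons show them, use your stock normally.
3. To make a fourth-chromosome marker homozygous in an affected stock, first try rebalancing over another X balancer. Replace the fourth chromosomes too, to remove Ts(4). This takes a few generations.
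4. If you need Ts(1) males without Ts(4), cross in the X-tip duplication Dp(1;f)1187 (BDSC 3940). It restores viability, but adds a chromosome to track and does not return rDNA to the balancer. Yield, fertility and stock stability aren't established.
5. If you keep the translocation, write both pieces into every cross, and allow for them in lethal screens and genome assemblies. Size large crosses from a pilot, scoring the sexes separately, rather than assuming Mendelian ratios.

## When the usual approach is right

Bar and Tubby still identify offspring carrying the main piece. Routine balancing probably works for most of the X, but wild-type copies of genes in the translocated tip (1Lt–1B2) separate from those markers.

Ordinary Mendelian planning holds for intact balancers in backgrounds that never carried Ts(4). Other FM7 or Tubby balancers need checking only if an expected class goes missing or your conclusion depends on exact segregation.

Keep this balancer for routine marker scoring, and choose another for fourth-chromosome, rDNA, X-tip or segregation work.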